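When does "nothing happened" mean "nothing was there"?

Mouse tumor cells given a cancer-treating adenovirus may neither glow with its reporter nor die. Even so, the virus can be inside and making an early protein. The infection has stalled before the stages being scored, and a usable cell line gets rejected.

T cell receptors are often screened by whether they make T cells divide on meeting a tumor. Some that fail nevertheless enable killing, possibly because division takes additional signals that tumors supply poorly.

Both screens set a higher bar than the activity they are meant to find.

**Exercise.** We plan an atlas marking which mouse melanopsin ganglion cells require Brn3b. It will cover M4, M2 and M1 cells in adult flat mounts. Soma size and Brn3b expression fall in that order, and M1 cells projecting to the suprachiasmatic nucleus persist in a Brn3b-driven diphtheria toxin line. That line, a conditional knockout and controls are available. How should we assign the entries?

**Solution.** Brn3b expression is the activity sought, like viral entry or tumor recognition. Ablation is the higher bar, because it probably takes more expression to kill a cell with toxin than to influence its growth. An atlas based on ablation would therefore list too few dependent cells.

The spared M1 cells contain Brn3b mRNA and need the gene for their normal form. Being last in the ranking does not stop them from shrinking further without it. Assign entries from graded measurements:

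- Label these cells retrogradely in controls, and record in situ fluorescence minus background, verifying specificity on knockout retina.
- For each subtype, compare cell counts, somas and arbors between genotypes at matched positions. Expect smaller somas and smaller, simpler arbors in all three.
- For the functional entry, analyze the final eight days of three weeks' wheel running under a 12:12 cycle at 100 lux. Expect entrainment to persist with a lower periodogram peak.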